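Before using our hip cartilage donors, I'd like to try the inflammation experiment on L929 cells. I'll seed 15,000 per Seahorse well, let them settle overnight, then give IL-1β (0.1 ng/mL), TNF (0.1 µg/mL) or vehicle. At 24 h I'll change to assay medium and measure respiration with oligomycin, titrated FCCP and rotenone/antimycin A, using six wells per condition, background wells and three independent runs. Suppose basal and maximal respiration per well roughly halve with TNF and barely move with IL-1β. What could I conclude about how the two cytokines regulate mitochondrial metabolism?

You couldn't conclude much about mitochondrial regulation, because the likeliest explanation is that TNF killed a large share of the cells. L929 is the classic line for TNF cytotoxicity assays and readily undergoes necroptosis. Could your dose be low enough to escape that? It works out at 100 ng/mL, which is ample to cause substantial death in 24 hours, even without actinomycin D. The medium change would then remove detached cells, and half as many live cells would give half the basal and maximal respiration per well. Background wells and repeat runs wouldn't reveal that.

As for IL-1β, it doesn't normally kill these cells, and a flat result at 0.1 ng/mL might only mean weak stimulation.

I'd first run a TNF dose and time course with a live/dead stain, choose sublethal conditions, and normalise respiration to live cells. Rescue by necrostatin-1s would support the death explanation. L929 is fine for practising the assay, but I'd compare the cytokines in a small chondrocyte pilot.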